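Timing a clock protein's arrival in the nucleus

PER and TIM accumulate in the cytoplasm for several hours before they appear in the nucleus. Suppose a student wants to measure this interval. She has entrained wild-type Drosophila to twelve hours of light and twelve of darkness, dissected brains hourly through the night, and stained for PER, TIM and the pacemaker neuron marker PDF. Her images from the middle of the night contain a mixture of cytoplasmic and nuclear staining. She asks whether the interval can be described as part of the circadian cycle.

The usual approach is to plot localization against time and read the lag as the clock's delay. Its flaw emerges in cultured S2 cells, where some sublines seem to have too little importin α1 to move TIM and its partner PER efficiently. There, one must compare cells given full-length importin α1 with cells given empty vector before interpreting a slow, partial response.

This student, however, is looking at pacemaker neurons in wild-type animals. Their import machinery is the one the clock normally uses, and its importin α1 supply does not appear to limit period. The usual reading is therefore appropriate.

She should code the images, identify neurons by PDF staining, and classify each protein as cytoplasmic, uniform or nuclear. She should then calculate the nuclear fraction for each brain and plot it against hours since lights-off, treating brains as replicates. The interval from first cytoplasmic accumulation to the rise in nuclear staining estimates the circadian entry delay. Mixed staining is expected during the transition, although images alone cannot identify the molecular step that sets its timing.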